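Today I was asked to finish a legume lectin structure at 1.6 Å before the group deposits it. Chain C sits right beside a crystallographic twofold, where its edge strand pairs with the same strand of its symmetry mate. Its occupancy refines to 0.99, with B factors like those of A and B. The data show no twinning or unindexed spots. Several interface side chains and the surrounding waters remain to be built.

Does the twofold call for anything special? A temporary supercell would help if the whole chain had occupancy near 1/n and lay on top of its mate, mixing their densities. But C is fully occupied, so both molecules are present together and simply touch. I can read this map directly. I will fit the side chains in Coot with symmetry displayed, add waters, and refine in the measured cell. Any water exactly on the axis gets occupancy 0.5. Then I will check clashes, rotamers, R-free and difference density before handing it back.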